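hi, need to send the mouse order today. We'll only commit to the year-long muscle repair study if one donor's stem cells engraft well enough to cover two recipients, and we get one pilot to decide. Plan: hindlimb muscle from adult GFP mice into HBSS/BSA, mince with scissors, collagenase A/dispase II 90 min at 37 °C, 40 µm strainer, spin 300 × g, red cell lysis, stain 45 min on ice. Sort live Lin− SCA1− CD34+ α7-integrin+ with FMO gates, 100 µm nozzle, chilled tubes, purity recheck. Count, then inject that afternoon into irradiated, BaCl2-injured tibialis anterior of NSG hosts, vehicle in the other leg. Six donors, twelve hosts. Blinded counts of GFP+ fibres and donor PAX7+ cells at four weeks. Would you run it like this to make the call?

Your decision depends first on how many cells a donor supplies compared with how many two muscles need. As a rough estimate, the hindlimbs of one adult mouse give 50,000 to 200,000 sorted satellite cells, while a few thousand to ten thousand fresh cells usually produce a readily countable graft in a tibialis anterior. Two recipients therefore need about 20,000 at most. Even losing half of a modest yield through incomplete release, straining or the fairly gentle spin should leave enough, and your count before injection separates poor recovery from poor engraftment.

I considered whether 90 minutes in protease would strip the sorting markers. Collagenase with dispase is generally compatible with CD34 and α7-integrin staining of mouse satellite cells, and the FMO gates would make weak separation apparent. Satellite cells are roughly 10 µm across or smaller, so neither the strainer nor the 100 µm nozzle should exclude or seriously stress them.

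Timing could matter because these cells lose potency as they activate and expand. Could that loss begin during the 90 minutes at 37 °C? Same-day injection assumes that uncultured cells are intact, which seems safe because they have not divided and still sort as live stem cells. Reasoning only makes that questionable. Experiments, though few so far, suggest an answer: digestion switches on p38 and JNK within 40 minutes, promoting premature activation and death and weakening engraftment. Cold tubes do not undo it. An apparently ample count could therefore give poor grafts, and your only pilot could reject a feasible study.

Send the order and change two things. Block both kinases with 10 µM SB202190 and 2.5 µM SP600125 during digestion, lysis, staining, sorting and collection, using a tenth of those concentrations for harvest and washes. Then cut digestion to 40 minutes, transferring freed cells to ice-cold inhibitor buffer at 20 minutes and renewing the enzyme on the remainder.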